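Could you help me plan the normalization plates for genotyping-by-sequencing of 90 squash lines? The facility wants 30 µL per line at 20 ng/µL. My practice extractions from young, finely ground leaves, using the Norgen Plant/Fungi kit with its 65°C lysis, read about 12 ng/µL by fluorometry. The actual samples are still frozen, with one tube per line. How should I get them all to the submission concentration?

Most people would concentrate the eluates or extend the hot incubation. First, though, take the heat out of the lysis. With this CTAB kit, heating can sacrifice most of the recoverable squash DNA, possibly because dissolved mucilage impedes binding.

Vortex up to 100 mg of frozen powder for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A. Hold it at about 25°C for ten minutes, inverting twice, then continue normally from Binding Buffer I. The evidence is narrow, so try both temperatures on split practice powders before committing your lines.

Budget for roughly triple the concentration, which would let you reach your target by dilution. Unheated squash extracts are suitable for genotyping-by-sequencing, but check for an intact gel band and A260/A230 near 2.0–2.2.

Build the plates from individual fluorometer readings. Each well needs 600 ng, so at a concentration of C ng/µL, transfer 600/C µL and bring it to 30 µL with buffer. Concentrate only those eluates still below 20 ng/µL.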